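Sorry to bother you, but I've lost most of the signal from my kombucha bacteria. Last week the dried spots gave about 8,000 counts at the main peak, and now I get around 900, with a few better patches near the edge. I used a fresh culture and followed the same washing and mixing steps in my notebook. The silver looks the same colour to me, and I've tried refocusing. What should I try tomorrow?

My first suspect is how the cells and silver aggregated and dried, since the good edge patches show that some enhancement remains. A fresh kombucha culture can differ in acidity, cell number and cellulose even when your steps are identical.

Tomorrow, check the instrument with silicon at last week's settings, then dry your silver with about 10 µM adenine or another familiar standard.

- If both are strong, concentrate on the sample. Match last week's culture age and washed OD, avoid cellulose clumps, and check the suspension's pH, adding a wash if it is still acidic. Try half, normal and double cell density with the same amount of silver.
- If silicon is normal but adenine is weak, try fresh colloid. It can deteriorate without visibly changing colour, and a lower or broader UV-visible peak would support that.
- If silicon is weak too, check the laser power, objective and acquisition settings, then ask whoever looks after the instrument.

Dry the spots on the same type of slide as before, and compare the median of about ten positions at both edge and centre. Check that last week's 8,000 was typical of the spot, too. If everything stays weak despite good controls, concentrate the colloid about fivefold by gentle centrifugation and try again.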